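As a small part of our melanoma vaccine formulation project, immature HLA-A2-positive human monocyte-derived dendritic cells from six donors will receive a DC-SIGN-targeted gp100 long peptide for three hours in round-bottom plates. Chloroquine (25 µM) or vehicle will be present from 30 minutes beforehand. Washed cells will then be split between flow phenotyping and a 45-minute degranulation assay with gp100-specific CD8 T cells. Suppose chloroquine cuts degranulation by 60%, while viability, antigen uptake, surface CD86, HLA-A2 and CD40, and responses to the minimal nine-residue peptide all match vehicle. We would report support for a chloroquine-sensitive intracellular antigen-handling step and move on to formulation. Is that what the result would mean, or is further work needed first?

Chloroquine accumulates in acidic compartments, so I cannot assume that washing removes it. Some could leak from the dendritic cells into the coculture and reach the T cells, whose lytic granules are themselves acidic. That could reduce degranulation without any change in antigen handling. But the minimal peptide wells contain equally treated dendritic cells and the same T cells, and their responses match vehicle. A strong peptide stimulus might hide slight impairment, though after washing and only 45 minutes of contact I find that a poor explanation for a 60% loss.

I next wonder what else the drug does to the dendritic cells. Toxicity, disturbed DC-SIGN recycling and altered class I trafficking could each lower the response, but matched viability, uptake and HLA-A2 argue against them. The targeting group might signal, or the peptide might carry an innate stimulant whose effect chloroquine blocks. Unchanged CD86 and CD40 give me no sign of that, and rapid degranulation depends little on costimulation anyway.

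Could the long peptide contain short fragments, or be trimmed outside the cells? Those products would load surface HLA-A2 much as the minimal peptide does, adding a drug-insensitive background and shrinking the effect. The vehicle and round-bottom wells are common to both arms, and each donor serves as their own comparison.

What remains lies between uptake and display of the epitope. I could not distinguish endosomal proteolysis from routing or loading, but the proposed wording claims none of these specifically, and the formulation work does not depend on separating them.

I would report the result as support for a chloroquine-sensitive intracellular antigen-handling step and move on to formulation. The existing controls address the credible competing explanations, and I am fairly confident in that reading without further experiments.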